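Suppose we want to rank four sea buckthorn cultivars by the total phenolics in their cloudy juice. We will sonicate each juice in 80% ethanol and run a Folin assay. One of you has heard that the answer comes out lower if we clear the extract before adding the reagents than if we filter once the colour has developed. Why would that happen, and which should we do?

It does happen in this juice. Filter through nylon first and you should expect values lower by about a fifth to a third. The cause is unsettled. Reactive compounds may leave with the solids, or nylon may bind dissolved phenolics. But a centrifuge won't rescue you, because spinning first at 10,000 rpm reads slightly lower still. What counts most is when you clarify. Although the higher values have yet to be shown more accurate, for our four cultivars we will complete the reaction on uncleared extract, filter samples, standards and blanks through 0.22 μm Nylon 66, and read at 760 nm.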